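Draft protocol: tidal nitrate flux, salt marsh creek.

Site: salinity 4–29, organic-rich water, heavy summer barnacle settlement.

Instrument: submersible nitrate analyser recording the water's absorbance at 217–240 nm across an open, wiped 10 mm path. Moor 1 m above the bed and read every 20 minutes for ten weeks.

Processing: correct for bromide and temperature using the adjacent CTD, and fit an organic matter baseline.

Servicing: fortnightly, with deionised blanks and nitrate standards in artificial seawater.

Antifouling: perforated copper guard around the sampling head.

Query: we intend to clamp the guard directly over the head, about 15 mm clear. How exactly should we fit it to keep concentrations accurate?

Your main optical interferences are bromide and organic matter, and the processing already addresses both. What the guard adds is a corroding surface near a measurement that assumes the water in the path is ordinary creek water. Dissolved copper complexes can absorb in the far ultraviolet, so I need to consider whether enough could accumulate.

That would worry me in a closed cell or a copper intake tube holding water between readings. Your path is open, the guard is perforated, and the mooring sits in tidal flow. Even 1 cm per second through the guard would replace the water within seconds to tens of seconds. Truly still water should be brief, so I expect little copper signal over a 10 mm path. The same short contact time makes appreciable chemical loss of nitrate implausible, especially as bare copper reduces it poorly at creek pH.

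Deposits on the windows are another possibility, but the wiper should limit them, and your fortnightly blanks will show drift. Barnacles could obstruct exchange, although they settle poorly on freely corroding copper and routine servicing should keep the holes open. Leaving the head unguarded through summer is much the greater threat to accuracy. The remaining issues are ordinary fitting ones, since contact with another metal can cause galvanic corrosion or suppress the copper release that deters settlement.

I am fairly confident you can go ahead with the guard directly over the head at 15 mm clearance. Use plastic clamps or insulating spacers so the copper touches neither a metal housing nor the mooring hardware. Position it with open perforations on both sides of the optical gap, facing ebb and flood, and with the wiper free through its whole sweep. I see no need for a larger offset or a copper correction.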